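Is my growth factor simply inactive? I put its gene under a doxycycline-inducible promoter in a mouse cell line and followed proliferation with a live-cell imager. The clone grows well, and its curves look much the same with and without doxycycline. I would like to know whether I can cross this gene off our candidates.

Overlapping curves can arise when a promoter leaks enough of a potent factor to saturate the response before you induce it. Both sets of wells then benefit, and comparing them hides the effect.

Grow parental cells beside your clone at zero, low and high doxycycline, matching density, serum and solvent. Compare the two at each dose, especially zero, and measure the transcript by RT-qPCR. Extra expression and faster growth without doxycycline suggest leakage, which you should confirm in an independent clone. If uninduced cells match the parent on both measures, your original comparison stands.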